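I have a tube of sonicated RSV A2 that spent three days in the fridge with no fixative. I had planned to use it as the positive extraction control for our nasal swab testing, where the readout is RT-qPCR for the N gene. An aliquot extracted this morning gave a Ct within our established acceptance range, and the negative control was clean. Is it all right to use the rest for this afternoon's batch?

**Best answer:** Yes, use it. That handling would be a problem if you needed prefusion F as an antigen, because F refolds irreversibly. Sonicated A2 can start with little of the prefusion form, and three days unfixed at 4 °C leaves almost none. Such work needs gently harvested virus, used immediately or suitably fixed while fresh. Your assay detects RNA, so the conformation of F is irrelevant. Extract the control alongside the swabs, include your negative controls, and accept the run by your usual Ct limits.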